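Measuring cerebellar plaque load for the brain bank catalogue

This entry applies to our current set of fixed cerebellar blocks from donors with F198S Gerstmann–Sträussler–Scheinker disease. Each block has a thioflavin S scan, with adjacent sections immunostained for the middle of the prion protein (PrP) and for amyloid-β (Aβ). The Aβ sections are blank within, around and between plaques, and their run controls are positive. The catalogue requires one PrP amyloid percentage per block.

Use standard thresholding on the existing scans. F198S cerebellum causes trouble when it is measured with oligothiophenes such as pFTAA or HS-84, which can leave the cores invisible and highlight rims of probable Aβ. These scans were made with thioflavin S, which does stain the cores. It would bind Aβ too, but the adjacent sections show none, so the masks need no rim correction.

1. Review the staining record and positive control. The dye section should have been processed without formic acid, because that treatment can weaken amyloid staining.
2. Draw the boundary of the cerebellar cortex, omitting folds, holes and damaged edges. This area is the denominator, so use the same anatomical limits for every block.
3. Measure the entire outlined region, or use a grid with a random starting point. Plaques are unevenly distributed, and handpicked fields would bias the estimate.
4. Apply one background correction and threshold rule to scans taken at matching settings. Cores are only a few tens of micrometres across, so including a little glare at their edges adds appreciable area.
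5. View the mask beside the PrP section and remove autofluorescent pigment and debris. This ordinary quality check confirms that the retained objects belong to PrP plaques. Allow for small cores that do not extend into the next section.
6. Enter 100 × confirmed core area / sampled tissue area in the catalogue. Add up the areas before dividing, so that partly filled fields do not carry extra weight.
7. Record total PrP-immunopositive area in its own field if requested. The antibody also detects diffuse, nonamyloid protein, so it answers a different question.
8. Save the mask, threshold and dye name with the result so that another person can repeat the measurement.

These blocks require no further staining before their values are released.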